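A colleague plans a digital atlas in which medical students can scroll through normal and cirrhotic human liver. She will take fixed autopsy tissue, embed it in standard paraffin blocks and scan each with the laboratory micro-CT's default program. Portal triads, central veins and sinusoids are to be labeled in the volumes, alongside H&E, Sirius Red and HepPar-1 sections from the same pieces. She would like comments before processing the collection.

The preparation should be settled before everything goes into wax. An unoptimized paraffin scan of liver shows coarse architecture, which would leave students searching in vain for sinusoids. Fixed, unstained, freeze-dried liver shows all three target structures and some nuclei, and all three planned stains work afterward. The advantage rests on how the images look, without contrast measurements, and laboratories do not all get the same result.

She should therefore begin with a proper paraffin pilot. This means scanning a narrow core for hours to days, applying drift correction and phase retrieval, and comparing the volume with a stained section. Such care can reveal nuclei, although in liver that can take days on specialized equipment. Whether it equals freeze-drying remains open.

If the pilot lacks contrast, she should process adjacent tissue as follows.

1. Cut fixed pieces about 3 mm across and measure them.
2. Acidify for 24 hours in 9.5 mL of 4% formaldehyde plus 0.5 mL of glacial acetic acid.
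3. Wash, then pass through 50, 60, 70, 80, 90, 96 and 100% ethanol for 30 minutes each.
4. Snap-freeze in liquid nitrogen and lyophilize for 24 hours.
5. Measure again and scan dry, using pixels of about 3.3 µm for architecture or 0.7 µm for cells.
6. Rehydrate, embed in paraffin, section and stain.

Eosin before scanning is unnecessary, since dried liver looks comparable without it.

Architecture looks largely preserved, but pieces shrink to roughly 30% of their volume, or two-thirds of their length. Very few pieces underlie that figure, so the captions should give her own measurements to keep students from learning the wrong sizes.

She should build the atlas in paraffin if the pilot shows every structure to be labeled. Failing that, she should adopt freeze-drying once a normal and a cirrhotic piece give better detail with acceptable shrinkage and staining.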